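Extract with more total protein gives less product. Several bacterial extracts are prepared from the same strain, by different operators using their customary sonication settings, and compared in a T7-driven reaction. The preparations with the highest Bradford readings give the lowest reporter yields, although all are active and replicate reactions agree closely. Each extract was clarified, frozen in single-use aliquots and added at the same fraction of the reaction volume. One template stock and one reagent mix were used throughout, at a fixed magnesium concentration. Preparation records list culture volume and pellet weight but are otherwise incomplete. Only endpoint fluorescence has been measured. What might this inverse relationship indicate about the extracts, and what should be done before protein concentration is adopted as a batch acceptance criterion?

The likeliest explanation is that the high-protein extracts were sonicated hardest. More energy releases more protein, but it can also damage the translation machinery or release interfering material, and Bradford counts active and inactive protein alike.

Alternatively, those extracts may simply be more concentrated, because less buffer was used per gram of cells. At a fixed volume fraction, they could exceed the optimal loading or shift the magnesium optimum. Late harvesting could also give plenty of protein with few active ribosomes, so check pellet weight per litre in the records.

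First retest the best and worst extracts at matched protein concentration, across roughly 4 to 20 mM magnesium, reading fluorescence over time. If the gap closes, the problem was formulation. A persistently low initial rate suggests damaged, inhibited or scarce machinery, whereas an early plateau suggests energy depletion or template degradation. Then have one operator split a single cell suspension and sonicate equal volumes at about 250, 500 and 1,000 J/ml. Rising protein with falling yield would confirm over-processing. Give half of each clarified lysate a run-off incubation (an hour at 37°C, then a second spin) before freezing. In E. coli, this can partly restore over-sonicated extract even when optimally sonicated extract does better without it, so choose energy and run-off together.

Protein concentration should not be the acceptance criterion on its own. Use it as a broad range to flag poor lysis or dilution, and accept batches on reporter yield, for example within 20% of a frozen reference extract on the same plate. Standardise and record harvest OD, buffer per gram, sample volume, delivered energy, cooling and any run-off.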